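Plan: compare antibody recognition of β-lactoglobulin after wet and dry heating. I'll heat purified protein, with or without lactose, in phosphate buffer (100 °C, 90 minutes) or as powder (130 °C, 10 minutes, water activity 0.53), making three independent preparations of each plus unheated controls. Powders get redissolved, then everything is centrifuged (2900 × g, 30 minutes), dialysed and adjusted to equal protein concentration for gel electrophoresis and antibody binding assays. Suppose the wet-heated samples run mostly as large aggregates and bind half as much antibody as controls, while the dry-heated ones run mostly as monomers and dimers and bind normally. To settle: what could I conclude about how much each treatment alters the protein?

I could conclude that the soluble protein left after wet heating is aggregated and less well recognised, while the soluble protein left after dry heating looks largely normal in these assays. I could not conclude that dry heating alters the protein less overall.

The reason is the centrifugation. Anything that fails to redissolve is discarded before either assay, and adjusting to equal concentration then hides the loss. Wet heating in dilute, near-neutral buffer tends to give aggregates small enough to stay suspended at 2900 × g, so the altered protein gets measured. Moist powder at 130 °C can cross-link into insoluble particles, especially with lactose, leaving the least altered molecules in the supernatant. Normal binding could therefore represent nearly all of the powder or only a small surviving fraction. Three preparations would simply repeat the same selection.

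I'll measure protein recovery for every sample before adjusting concentrations, and examine the pellets after dissolving them in SDS or urea, with and without reductant. Only if recovery is high can the soluble results stand for the whole treatment.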